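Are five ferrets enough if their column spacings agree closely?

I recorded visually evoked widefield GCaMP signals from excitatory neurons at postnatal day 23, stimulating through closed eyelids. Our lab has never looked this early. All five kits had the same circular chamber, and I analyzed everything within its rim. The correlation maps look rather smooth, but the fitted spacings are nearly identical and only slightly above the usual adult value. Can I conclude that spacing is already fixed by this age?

You cannot conclude that yet, because the agreement might come from using the same chamber. A smooth, highly correlated map cut off at the rim is essentially a disk. A wavelet fit can assign that disk a column-sized wavelength, and five matching disks will give five matching answers.

To check, replace every pixel inside each kit's mask with the same correlation value. Rerun the fit, keeping the seeds, filter, wavelength range and averaging unchanged. A pipeline that subtracts the mean needs a smooth, nonrepeating decay with matched noise instead.

Now calculate d = real wavelength minus disk wavelength for each kit. Run a paired t-test and report both means with the 95% interval, which for five animals is mean(d) ± 2.776 × SD(d)/√5.

To call your number a spacing, you need that interval to exclude zero, and you need repeating patches under broad filtering. Otherwise, say that evoked modular spacing could not be established at day 23. A real spacing could coincide with the disk's value, and spontaneous activity might already be modular, so avoid claiming that columns are absent.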